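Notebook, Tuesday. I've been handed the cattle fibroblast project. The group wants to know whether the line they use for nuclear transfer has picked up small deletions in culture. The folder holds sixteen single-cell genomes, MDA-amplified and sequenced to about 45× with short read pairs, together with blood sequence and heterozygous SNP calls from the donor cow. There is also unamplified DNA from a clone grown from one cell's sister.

MDA makes chimeras that mimic deletions, so I need reads tying each junction to a SNP. My instinct is to demand that the affected haplotype show no reference at all. But that trusts the aligner too much. One badly clipped or misplaced read would veto a real event, and I'd lose something like a third of them.

So I'll rescore reads against the junction consensus, ask for two supporters, and let one dissenting read pass on that haplotype. A second dissenter, or any supporter on the other haplotype, ends the candidate.

More junk will get through. After removing blood variants, sites the blood can't resolve, and candidates with over 40% inverted pairs or retained internal heterozygosity, I need a cutoff for each cell. I'll divide candidates with c supporters by positions with c phaseable reads and fit k1 + k2·exp(−k3(c−2)), all nonnegative. The cutoff is the first c from which the decaying part makes up less than a tenth of the summed rate. Cells without a decaying fit go out.

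I haven't verified this in cattle, so I'll test zero against one dissenter on the cow's phaseable heterozygous deletions and check precision with the sister clone. Kilobase calls stay tentative.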